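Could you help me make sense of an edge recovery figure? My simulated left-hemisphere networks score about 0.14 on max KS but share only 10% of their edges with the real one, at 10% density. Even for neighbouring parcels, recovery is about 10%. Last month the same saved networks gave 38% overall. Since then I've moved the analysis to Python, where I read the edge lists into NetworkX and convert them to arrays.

Your conversion has probably scrambled the node order. At 10% density, 10% recovery is chance, and neighbouring parcels should do much better. NetworkX orders nodes by first appearance in the edge list, and arrays inherit that order.

Read with `nodetype=int`, subtract one from the labels if they start at one, and restore isolated nodes with `G.add_nodes_from(range(n))`. Then use `nx.to_numpy_array(G, nodelist=range(n))` for both simulated and real networks. You should get 38% back. If not, intersect the raw edge lists directly, sorting each pair, and check the left-hemisphere label mapping.

Degree, clustering and betweenness distributions ignore node order, so KS can still look good. Edge length does depend on it, so the 0.14 was probably calculated before conversion or without that term. Recompute it after the fix.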